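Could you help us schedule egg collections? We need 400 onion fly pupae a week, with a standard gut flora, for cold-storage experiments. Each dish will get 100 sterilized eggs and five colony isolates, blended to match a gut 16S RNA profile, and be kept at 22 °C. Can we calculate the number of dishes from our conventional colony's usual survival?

Borrowing that survival figure assumes that the blend reproduces the colony's flora, and the blend treats the amount of a cell component as a number of cells. Wherever that amount differs between species, those with the most per cell are awarded too large a share.

Ribosome content differs in just this way, so your blend may be heavy in its leading member and short of the rest. In onion maggots, RNA-based ratios can push survival below even the germ-free level, while the same strains in DNA-based ratios can perform about as well as the natural community. You could fall far short of 400, with normal egg hatch giving no warning.

Set the blend from a 16S DNA survey of replicate gut pools, and since findings elsewhere are mixed, pilot it before fixing the calendar. Give each strain its abundance divided by the total for the five, and mix at equal viable density. Take the dose from plate counts of the natural feeding substrate; 1 ml at 10^7 CFU/ml per 100 eggs is a workable guide. Compare survival and weight with natural-community and germ-free dishes. Once the blend performs well, divide 400 by its own pupal yield per dish, and add a margin for variation.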